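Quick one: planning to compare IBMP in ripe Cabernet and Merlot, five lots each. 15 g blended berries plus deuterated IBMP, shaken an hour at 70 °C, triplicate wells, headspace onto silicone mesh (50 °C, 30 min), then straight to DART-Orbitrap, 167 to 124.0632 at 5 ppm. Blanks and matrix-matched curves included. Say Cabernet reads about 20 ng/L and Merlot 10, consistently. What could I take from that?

With no chromatography, we need to ask what else could give 167 to 124.0632. Could an hour at 70 °C make something? Sugars and amino acids can form pyrazines, but this is mild heating in a wet, acidic mixture, which is poor territory for that chemistry. A product would also need to reach the headspace, pass precursor selection and yield the C6H8N2O fragment within 5 ppm. To create our difference, it would have to add the equivalent of 10 ng/L preferentially in Cabernet. That seems unlikely, and the heating mainly serves to extract IBMP from the skins and equilibrate it with the standard.

We might also pick up the natural isomer, sec-butyl methoxypyrazine, which exact mass cannot separate. It is usually minor beside IBMP in these varieties, so it could nudge the numbers but is unlikely to explain a twofold gap. Differences in mesh uptake or ion suppression should largely cancel, since deuterated IBMP goes through the same steps.

Provided 10 ng/L is above our quantification limit and the blanks are low, we can take the result at face value: these Cabernet lots contain about twice as much IBMP as these Merlot lots. Both values are plausible, and the Cabernet has more potential for green-pepper character, depending on extraction during winemaking. We would keep the claim to the lots sampled, since site, canopy shading and ripeness also affect IBMP.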